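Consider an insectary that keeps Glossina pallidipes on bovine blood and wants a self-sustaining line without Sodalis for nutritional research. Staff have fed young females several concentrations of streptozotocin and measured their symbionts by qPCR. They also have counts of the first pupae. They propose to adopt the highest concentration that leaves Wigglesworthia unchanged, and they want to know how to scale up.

A dose must be chosen by sustained reproduction, because an intact obligate symbiont does not guarantee a fertile host. In Glossina morsitans morsitans, 2.5–20 µg/ml leaves Wigglesworthia unchanged yet causes the ovaries to atrophy, so that deposition ends after the first cycle. Neither of the insectary's measurements would detect this. Continuous feeding at 0.5 µg/ml preserves fecundity and still gives offspring without Sodalis.

Those figures rest on one colony fed horse blood, so a different species or diet requires a pilot. Try a narrow range, such as 0.25, 0.5 and 1 µg/ml, beside untreated controls. Dose every meal from emergence, and calculate larvae per surviving female for at least two cycles. Where output stops, examine the ovaries and measure Wigglesworthia to help separate toxicity from symbiont loss.

Retain all pupae by cycle. Test the offspring for Sodalis by qPCR and microaerophilic culture, and verify that their other symbionts persist. Adopt the lowest dose that combines clearance with continued breeding, and size cages from its yield. Finally, intercross cleared offspring without antibiotic and retest their progeny.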